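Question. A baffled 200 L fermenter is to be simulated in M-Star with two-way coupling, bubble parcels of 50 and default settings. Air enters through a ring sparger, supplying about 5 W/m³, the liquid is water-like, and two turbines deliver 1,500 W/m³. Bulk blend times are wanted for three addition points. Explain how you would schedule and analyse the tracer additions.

Model answer. The schedule depends on the computed circulation, and this model merges bodies that exert force on the liquid. Merging can understate their combined push, which slows the flow to the extent that they drive it. In an airlift, M-Star's square-root default makes 50 bubbles push like seven, roughly halving circulation with little change in kLa. There the third-law coupling exponent should be 1, stability permitting.

Here, however, the turbines supply 300 times as much power as the gas. Discounting so small a contribution has little effect on bulk blending, and the planned settings can stand.

Run until torque, holdup and mean velocity are statistically steady. Release a separate passive tracer at each addition point, and record when each comes within 5% of its final concentration and stays there. Repeat at several well-separated release times to sample the turbulence, then compare the three mean blend times against their scatter.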